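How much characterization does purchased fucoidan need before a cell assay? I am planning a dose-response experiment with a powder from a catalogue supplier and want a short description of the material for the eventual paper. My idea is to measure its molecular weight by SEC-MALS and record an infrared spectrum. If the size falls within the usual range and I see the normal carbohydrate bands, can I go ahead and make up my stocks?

Not on that evidence. You need to show that fucose is a major sugar and that sulfate is substantial.

A powder can meet both of your criteria and hold no detectable fucoidan. An ApexBio product reads near 10 kDa and absorbs at 1000–1100 cm⁻¹, yet it has no detectable fucose and almost no sulfur. Its only detectable sugar is mannitol, which accounts for the bands. The large apparent size has no established explanation. The failure rate across the market isn't established either, so unless your lot has been independently characterized, do the following before purifying or dosing it.

1. Screen the dry powder by ATR-FTIR. Look beyond the carbohydrate region for sulfate near 1210–1260 cm⁻¹ and uronic acid near 1620 cm⁻¹, both missing from the mannitol powder. If you find no sulfate band, stop and shelve the lot.

2. Identify the sugars, even if the spectrum looks good. Treat 10 mg with 2 M trifluoroacetic acid at 120 °C for 2 hours. Dry the hydrolysate, redissolve it, and run anion-exchange chromatography with pulsed amperometric detection. Include mannitol alongside fucose, glucose and your other standards. This step matters because a product with a sulfate band and a typical size can have a profile of about two-thirds glucose and under a tenth fucose.

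3. Quantify sulfate. Measure carbon and sulfur by combustion, with ICP-OES for trace sulfur. Sulfates per sugar come to about 2.25 × (%S/%C), provided the residues have six carbons and all the sulfur is bound sulfate. For instance, 24% carbon and 9% sulfur would give 0.84.

4. Judge the two results together. In fucose-rich Laminaria japonica or Undaria pinnatifida products, expect fucose at roughly 40% of detected sugars and close to one sulfate per sugar. Glucose-rich material can have just one per ten.

If your lot qualifies, use SEC-MALS to report its size and let the cell assay establish its activity. Otherwise, replace it or name it in the paper by what it actually contains.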